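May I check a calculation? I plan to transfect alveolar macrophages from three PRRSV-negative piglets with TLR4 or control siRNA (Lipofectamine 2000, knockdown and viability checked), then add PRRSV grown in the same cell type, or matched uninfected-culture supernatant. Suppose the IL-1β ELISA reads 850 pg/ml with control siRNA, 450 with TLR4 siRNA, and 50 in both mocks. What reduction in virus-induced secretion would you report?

I'd start by subtracting each mock, since I want only the secretion that the virus adds. That leaves 800 pg/ml with control siRNA and 400 pg/ml with TLR4 siRNA. Before trusting that comparison, I wonder whether endotoxin in the stock could be responsible, because alveolar macrophages respond strongly to LPS, and that response would also fall with TLR4 knockdown.

To explain the difference, LPS would have to account for about 400 pg/ml of secretion. But endotoxin from the medium, serum or producer cells should also be in the matched supernatant, and that gives only 50 pg/ml, with no drop after knockdown. So I'd need either contamination confined to the virus stock, which nothing here suggests, or shared traces that prime the cells without triggering release until virus arrives. The mock can't strictly exclude such priming, but enough LPS to drive half the response would probably leave some TLR4-dependent signal in these cells. I think it's an unlikely main explanation.

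I also wonder whether transfection could activate the macrophages or leave fewer of them alive in one group. It would take a large imbalance to halve the output, yet both groups receive Lipofectamine and siRNA, their baselines are equally low, and viability is being checked. That doesn't give me a reason to adjust the numbers.

I'd report a 50% reduction in virus-induced IL-1β secretion with TLR4 siRNA, calculated as (800 − 400)/800. The uncorrected readings give 47%, but that includes basal secretion. With the real data, I'd calculate the percentage for each piglet using its own mocks and then summarise the three values. The result would support a contribution from TLR4, though with a partial knockdown it wouldn't mean that exactly half the response depends on that receptor.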